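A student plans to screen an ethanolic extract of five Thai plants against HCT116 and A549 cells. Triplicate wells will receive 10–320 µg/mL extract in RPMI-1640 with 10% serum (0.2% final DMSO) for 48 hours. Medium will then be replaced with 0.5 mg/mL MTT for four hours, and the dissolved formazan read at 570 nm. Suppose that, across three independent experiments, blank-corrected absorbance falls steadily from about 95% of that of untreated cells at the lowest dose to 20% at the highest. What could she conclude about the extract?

MTT reports the total reducing activity of the cells left in a well, so the question is whether anything other than an effect on those cells could produce a reproducible fall from 95% to 20%.

Plant extracts can be colored, and their polyphenols can reduce MTT directly. Here, however, the treatment medium is removed before MTT is added, leaving little extract behind. Any residue would also tend to raise absorbance, making the extract look less active. It cannot plausibly explain an 80% loss of signal.

The comparison with untreated cells leaves the solvent as another possible contributor. DMSO at 0.2% is generally well tolerated by these lines, and with that concentration held constant, it cannot generate a dose response. The 95% reading at the lowest dose also indicates that any solvent effect is only a few percent.

The remaining issue is what the lost signal represents. Cell death, slower proliferation, detachment and reduced metabolism per cell can all lower formazan. These lines double roughly once a day, so complete arrest for 48 hours could by itself leave about a quarter of the control signal. This limits claims about mechanism, but each possibility is still a real inhibitory effect of the extract.

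She can conclude that the extract reduces the viability of the tested cells, as measured by MTT, in a concentration-dependent manner, by about 80% at 320 µg/mL after 48 hours. The curve crosses 50% within the tested range, so she can fit and report an IC50 for each line. This is a valid positive screening result for cytotoxic or growth-inhibitory activity. Cell counts with a death marker would distinguish killing from arrest, and a comparison with noncancerous cells would be needed before claiming selectivity for cancer.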